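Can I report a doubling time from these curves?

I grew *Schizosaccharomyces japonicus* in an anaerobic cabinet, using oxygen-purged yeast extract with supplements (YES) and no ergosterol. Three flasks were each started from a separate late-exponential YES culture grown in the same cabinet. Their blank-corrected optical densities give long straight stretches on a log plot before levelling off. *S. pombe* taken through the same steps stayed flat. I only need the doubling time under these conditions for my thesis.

Yes, the standard calculation is right. For each flask, regress ln(OD) on time over the straight stretch, leaving out the lag and the bend at the top. The slope is μ, and the doubling time is ln(2)/μ. Give the mean and standard deviation of your three values, together with the medium and temperature.

I would hesitate if you were counting on anaerobic growth in Edinburgh Minimal Medium. Rates there can be close to aerobic ones at 37 °C, but laboratories disagree for unexplained reasons, so you would have to try that medium in your own cabinet after an anaerobic passage in it.

You used YES, which is a tested medium for this purpose, and your curves already show that it works in your hands. Your starter cultures diluted the lipids made in air, and the flat *S. pombe* gives no sign of an oxygen leak. Growth without ergosterol is expected, since *S. japonicus* uses hopanoids in place of sterols. Go ahead and fit the data you have.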